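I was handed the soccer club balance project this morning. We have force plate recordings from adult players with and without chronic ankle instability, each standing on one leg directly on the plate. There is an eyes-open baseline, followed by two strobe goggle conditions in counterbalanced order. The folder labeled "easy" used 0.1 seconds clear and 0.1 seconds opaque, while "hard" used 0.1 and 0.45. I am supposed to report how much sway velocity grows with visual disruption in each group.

Those labels assume too much. Occlusion is opaque/(clear + opaque) and frequency is 1/(clear + opaque), so I have 50% at 5 Hz against 82% at 1.8 Hz. "Hard" hides more but flickers more slowly, which makes a dose slope misleading. I'll code the settings as categories and test their interaction with group, two-sided. I expect healthy players to rise about equally above baseline in both. The injured players could do worse on "easy." That possibility is weakly supported, so I'll check each group's velocities before ranking anything.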